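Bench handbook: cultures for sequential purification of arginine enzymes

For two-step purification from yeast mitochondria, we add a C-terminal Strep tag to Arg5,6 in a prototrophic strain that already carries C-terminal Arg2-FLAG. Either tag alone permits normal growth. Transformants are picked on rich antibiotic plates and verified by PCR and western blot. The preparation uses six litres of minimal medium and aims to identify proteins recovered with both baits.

1. Treat the new strain as an arginine auxotroph until tested. These tags can fail jointly, although precursor cleavage should leave Arg2's known partner tag-free.
2. Spot washed untagged, single-tagged and double-tagged cells (OD 0.5, tenfold series) on rich, minimal and minimal plus 1 mM arginine plates. Rich plates alone conceal the defect.
3. If only double-tagged isolates need arginine, retag and retest, or purify each bait separately. Feeding arginine restores growth without repairing the pathway.
4. Repeat after any genotype change, because a different pair may then fail.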